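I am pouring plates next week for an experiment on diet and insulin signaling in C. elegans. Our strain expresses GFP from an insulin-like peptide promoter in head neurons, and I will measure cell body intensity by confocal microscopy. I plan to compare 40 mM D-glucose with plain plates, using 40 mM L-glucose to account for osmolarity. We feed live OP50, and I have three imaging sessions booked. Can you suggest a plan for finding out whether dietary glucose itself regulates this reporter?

Add 40 mM sorbitol to every session, starting with the first. L-glucose tests whether the sugar must be metabolized, but it retains glucose's chemical reactivity and can itself lower a neuronal insulin reporter. With your current design, equal dimming on both glucoses would look osmotic even if osmolarity contributed nothing. Sorbitol supplies the added solute without being a reducing sugar.

1. Spread 400 µL of water (W), or of 1 M D-glucose (D), L-glucose (L) or sorbitol (S), on each 10 mL plate. Let the plates dry for a day before seeding.

2. Transfer L4 larvae, which limits effects on development, and image after 24 hours at fixed settings. Include several plates of each condition per session.

3. Average by plate, allow for session, and calculate D − W = (S − W) + (L − S) + (D − L), with a confidence interval for each contrast. Assuming additivity, the brackets estimate the osmotic, shared nonosmotic and D-specific contributions.

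4. Read the pattern. Osmolarity is likely if all three solutes behave alike. Glucose acting without being metabolized is favored if both forms work and sorbitol does not. Metabolism or stereospecific recognition is probable if only D-glucose works.

5. Compare each glucose directly with sorbitol. Merely failing to detect a sorbitol effect proves little.

6. Repeat on killed OP50, keeping sorbitol, because live bacteria can metabolize both it and D-glucose. Should sorbitol give an unclear answer, bring in a chemically unrelated osmolyte, which also helps check the assumption that sorbitol provides a comparable osmotic load.

The evidence that L-glucose is active is narrow, and it does nothing to some glucose phenotypes, so let your own L − S contrast decide for this strain. If you find a shared response, nonenzymatic glycation is one possible explanation, but it would need a separate test.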